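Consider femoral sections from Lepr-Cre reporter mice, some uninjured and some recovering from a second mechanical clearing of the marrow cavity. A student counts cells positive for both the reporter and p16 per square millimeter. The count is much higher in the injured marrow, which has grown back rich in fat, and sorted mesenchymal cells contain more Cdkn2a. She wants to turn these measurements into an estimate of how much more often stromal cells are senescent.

Begin with what gets counted. Recombination is permanent, so the reporter marks stroma (s), descendant adipocytes (a), and other cells (o). If each type has density N and marker-positive rate r, the measured total is

T = N_s × r_s + N_a × r_a + N_o × r_o.

She wants r_s. Yet repeated injury raises N_a, which increases T even when every rate stays fixed. Sorted-cell qPCR cannot separate the terms, because it averages transcripts over a mixture stripped of most mature adipocytes.

Each term must therefore be measured in tissue. Co-stain p16 with perilipin and LepR, and assign nuclei in z-stacks, since adipocyte rims mimic stroma. Define stroma as LepR-positive and perilipin-negative. For every mouse and type, count all reporter cells, N, and positive ones, P, per area. Then r = P/N, and the type's share is P/T.

Compare N and r with same-sex controls. Stromal senescence requires at least that r_s rise. Limited evidence suggests that the adipocyte term dominates after repeated injury, which her measured shares will test.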